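When a signal takes two things to produce, its absence can't tell you which was missing. Think of judging bacterial capsule production by how slimy the colonies look. Sliminess probably requires the polymer to be shed as well as made, so a strong producer that holds on to its coat gets underrated.

Or think of detecting Parkinson's protein aggregates by letting them seed new clumps in cultured cells. Aggregate-rich brain can test negative, possibly because the clumps must also grow faster than cell division dilutes them.

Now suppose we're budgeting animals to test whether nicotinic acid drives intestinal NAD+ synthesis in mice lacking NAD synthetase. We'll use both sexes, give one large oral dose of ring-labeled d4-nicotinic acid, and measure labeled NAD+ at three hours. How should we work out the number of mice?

Our signal also takes two things: making NAD+, and carrying the ring into it. That second demand corresponds to shedding polymer or outrunning division. These knockouts fail it, so even a huge experiment could wrongly report no synthesis.

The dose does raise their NAD+, but probably by carrying ribose: BST1 can remove the labeled base from nicotinic acid riboside and install the animal's own nicotinamide. So budget for a vehicle group. Calculate group size from the between-mouse variation in absolute NAD+ and the smallest rise you care about. Then test unlabeled and total NAD+ against vehicle, and use the labeling of NAD+ and the ribosides to work out the route.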